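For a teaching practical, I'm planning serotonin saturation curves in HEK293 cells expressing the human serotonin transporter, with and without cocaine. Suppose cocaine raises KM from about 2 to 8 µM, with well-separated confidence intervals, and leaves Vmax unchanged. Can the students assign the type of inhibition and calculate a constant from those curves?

Yes. Extra IC50 curves at low and high serotonin, with and without serotonin preincubation, are needed when an apparently unchanged KM is taken to mean constant potency, a reading that fails for noribogaine. Your KM clearly moves, and saturation curves correctly identify cocaine's behavior. Have the students fit both curves, making sure each approaches its plateau, and calculate Ki = I/(KM,app/KM − 1), where I is the cocaine concentration and KM,app is the value with cocaine. With your numbers, they should report competitive inhibition with Ki equal to I/3.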